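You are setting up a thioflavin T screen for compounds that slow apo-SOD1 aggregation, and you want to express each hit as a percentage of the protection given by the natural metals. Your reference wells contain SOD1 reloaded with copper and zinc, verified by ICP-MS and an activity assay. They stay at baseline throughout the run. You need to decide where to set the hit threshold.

Compare your reference with SOD1 that was never stripped, for both free thiols and aggregation, before setting any threshold. Reloading can irreversibly oxidize cysteines despite perfect ICP-MS and activity values. The reference may then overstate metal protection and make useful compounds look weak.

Treat unstripped, apo and reloaded protein (0.5 mg/ml) with fresh 5 kDa maleimide-PEG (3 mM) in 1% SDS at pH 7 for three hours at 37 °C. Run SDS-PAGE, where each labeled thiol raises the band. If the reference shifts less than unstripped protein, check its intact mass for +32 or +48 Da, and retest after reduction and reductant removal.

Shake the samples with a Teflon bead at 37 °C, at pH 7 with 0.1 M TCEP. Expect unstripped protein to start aggregating after roughly 10 to 35 hours. Also test reference protein with its metals removed again.

Keep the reference if thiols are intact and metal removal restores aggregation. Otherwise, calibrate against unstripped protein and record its occupancy. Oxidation is only correlated with the block, and extra copper may also contribute.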